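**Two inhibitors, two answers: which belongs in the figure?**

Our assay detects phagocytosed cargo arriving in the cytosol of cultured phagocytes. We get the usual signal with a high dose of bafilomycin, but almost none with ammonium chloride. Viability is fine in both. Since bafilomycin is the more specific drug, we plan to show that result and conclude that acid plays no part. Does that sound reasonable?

**Best answer:** This split can occur when pump inhibition leaves a little acidity that the weak base removes. Show both results, and claim no more than that strong acidification is unnecessary.

Not every lab finds this, so test the explanation. Sample pHrodo bead fluorescence from uptake onwards under each condition, and divide each drug's increase by the vehicle increase. A remaining rise with bafilomycin, but none with base, would fit a need for mild acidity. It wouldn't prove one, because ammonium chloride also swells compartments and changes trafficking. Rule out interference with your readout too.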